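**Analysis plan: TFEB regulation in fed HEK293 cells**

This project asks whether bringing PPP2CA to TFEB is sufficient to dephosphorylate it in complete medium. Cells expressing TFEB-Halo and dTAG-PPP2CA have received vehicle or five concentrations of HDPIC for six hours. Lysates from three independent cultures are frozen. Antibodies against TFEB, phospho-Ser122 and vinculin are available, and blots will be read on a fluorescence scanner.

**Outcomes.** We will report abundance (whole TFEB smear/vinculin) separately from phosphorylation (phospho-Ser122/total TFEB). Mobility will be judged against lambda-treated lysate. Phospho-signal over vinculin is unsuitable because chloroalkane bridges can lower TFEB-Halo abundance dose-dependently while leaving its phosphorylation apparently unchanged.

**Comparisons.** The series will be repeated alongside H118Q and dTAG-only lines, with transduction titrated to equalise expression. A faster band or lower phosphorylation ratio will qualify as dephosphorylation only if it depends on both HDPIC and active PPP2CA. Loss common to all lines will be quantified as compound-driven depletion, whose mechanism is not established.

**Decision rule.** Depletion alone will not count as evidence against PPP2CA. It will trigger a switch to bromoTAG and dTAG, through which this enzyme can dephosphorylate TFEB within minutes. The non-covalent bridge BDPIC will be tested in all three backgrounds, initially at 100 nM for two hours.

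**Confirmation.** A successful pairing will undergo co-immunoprecipitation, competition with 10- to 100-fold excess non-degrading tag ligand, and retesting at endogenous expression. BDPIC washout should restore mobility in about one to four hours.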